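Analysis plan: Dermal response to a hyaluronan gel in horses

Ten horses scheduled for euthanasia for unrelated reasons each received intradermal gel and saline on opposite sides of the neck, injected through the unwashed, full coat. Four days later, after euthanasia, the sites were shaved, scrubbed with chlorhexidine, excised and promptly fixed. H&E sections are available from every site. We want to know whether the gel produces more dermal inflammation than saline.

We will use a standard paired analysis, with saline sites as the reference.

Skin preparation would complicate this if living horses had been shaved and scrubbed a few days before sampling. Such skin can look recovered while retaining microscopic ulcers and inflammation, including at control sites. In this protocol both procedures followed death, so they could not have recruited inflammatory cells. No allowance for preparation dermatitis or additional preparation group is needed.

A pathologist unaware of treatment will grade inflammation from 0 to 3 in the papillary and reticular dermis separately. For each layer, we will subtract each horse's saline grade from its gel grade. The horse is the unit of analysis. We will report the median difference and the numbers of horses with higher, equal and lower grades at the gel site, and apply an exact sign test with Holm correction for the two layers.

Consistently higher grades at gel sites will be interpreted as a local inflammatory response to the gel at four days.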